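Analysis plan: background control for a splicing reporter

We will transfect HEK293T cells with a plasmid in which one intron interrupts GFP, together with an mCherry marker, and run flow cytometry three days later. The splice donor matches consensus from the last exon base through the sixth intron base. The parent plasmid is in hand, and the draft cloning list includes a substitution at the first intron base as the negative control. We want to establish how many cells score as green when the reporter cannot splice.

The negative control will carry substitutions at both of the first two intron bases. The single substitution on the draft list is expected to leave a substantial green population, possibly approaching the parent's. Although such changes cripple natural genes, consensus flanks probably sustain U1 pairing here, and abundant plasmid lets imperfect splicing carry cells over the gate. Using that mutant as background would mean subtracting real signal.

1. We will score each construct against consensus at three elements: the last exon base, the donor dinucleotide, and intron positions three to six.

2. We will record predictions before cloning. One donor change with intact flanks is predicted on, whether or not it resembles a known noncanonical donor. Two donor changes, or one plus an altered flank, are predicted off. Cloning must preserve the parent's flanks, since altering both can silence even a canonical donor.

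3. We will build several double mutants and their corresponding single mutants. Each will be transfected with mCherry, alongside parent and marker-only wells.

4. We will select live, single, mCherry-positive cells, set the GFP threshold on the marker-only wells, and apply identical gates throughout.

5. We will report both percent positive and GFP intensity. The percentage can saturate, so matching the parent on that measure does not establish equal brightness.

6. We will adopt a double mutant as the control only if it sits at marker-only background while the parent is strongly positive. Green cells in a single-mutant well will not, by themselves, be treated as evidence of plasmid contamination.

The predictions rest on one intron overexpressed in two cell lines, so our own transfections will decide the final choice. Any claim about splicing efficiency or the junction used will require RNA measurements, and we will draw no conclusions about endogenous genes.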